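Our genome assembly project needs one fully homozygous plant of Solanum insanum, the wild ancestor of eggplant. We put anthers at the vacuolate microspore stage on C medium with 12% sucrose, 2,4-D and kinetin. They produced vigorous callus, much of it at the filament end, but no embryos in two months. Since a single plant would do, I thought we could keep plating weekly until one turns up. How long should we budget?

The growth at the filament end stands out, because it is somatic and carries the donor's heterozygosity. Discard it. With good staging and no embryos elsewhere, I would suspect the induction medium, and weekly repeats could go on yielding callus indefinitely.

Budget about two months for a comparison. In cultivated eggplant backcrosses, callus-only genotypes can switch to direct embryo formation on an auxin-free formula of MS with vitamins at 2.2 g/L, sucrose at 15 g/L, zeatin riboside at 2 mg/L and Gelrite at 7 g/L. Evidence is limited even there, and your species needs its own test.

Precool buds for 24 hours at 4 °C, disinfect them, and put three groups of 15 anthers on each medium. Heat them at 35 °C without light for eight days, then maintain them at 25 °C with 16 hours of diffuse illumination daily. Choose the medium by embryo count alone, noting callus separately. Raise several embryos, since over half may fail to establish. Before sequencing, run flow cytometry and confirm that the donor's heterozygous markers show single alleles.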